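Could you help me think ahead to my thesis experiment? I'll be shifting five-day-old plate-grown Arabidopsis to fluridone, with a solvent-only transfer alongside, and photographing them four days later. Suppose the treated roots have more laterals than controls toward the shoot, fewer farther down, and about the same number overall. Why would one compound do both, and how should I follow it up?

A transferred root contains tissue of two histories, some built before exposure and some during it. In young Arabidopsis, fluridone can increase emerged laterals on the former and reduce them on the latter, leaving a total that conceals both.

The reason is only partly understood. Fluridone inhibits phytoene desaturase, raising root auxin and overall lateral density. The early auxin rise may generate the additional laterals. Alternatively, primordia already present might emerge sooner because the slowed tip uses fewer resources. The shortfall farther down may partly reflect reduced growth.

I would set up 12 to 15 seedlings per treatment and ink each tip's position at transfer, so you aren't guessing the boundary from photographs. On days four and seven, take counts and lengths on both sides of the ink and compare like regions across treatments. If the controls catch up in the older region, suspect accelerated emergence.

Treat a surplus in that region as a real gain in emerged laterals, but withhold any claim of extra initiation until you have counted primordia in cleared roots.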